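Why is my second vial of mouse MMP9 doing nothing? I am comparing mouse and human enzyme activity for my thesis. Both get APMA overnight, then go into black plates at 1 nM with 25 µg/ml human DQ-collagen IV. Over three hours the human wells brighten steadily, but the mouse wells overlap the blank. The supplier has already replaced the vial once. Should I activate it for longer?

Change the substrate before changing the activation. Mouse MMP9 can be active yet show no detectable digestion of human collagen IV under your conditions. This is only thinly documented, so verify it by giving your enzymes 25 µg/ml DQ-gelatin for 30 minutes, at 1 nM for mouse and 0.25 nM for human. Suspect activation or quality if the mouse enzyme fails there too. Otherwise, make your thesis comparison on gelatin, calculating (sample slope − blank slope) / enzyme concentration over dilutions where initial rate is proportional to concentration.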